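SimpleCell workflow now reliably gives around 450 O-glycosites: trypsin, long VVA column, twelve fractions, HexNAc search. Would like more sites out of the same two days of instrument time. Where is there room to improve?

The biggest gain is probably a second protease, because many sites lie in stretches that trypsin leaves too long to identify. I'd enrich tryptic and chymotryptic digests separately and run six pooled fractions of each. Use your existing data to merge the fractions contributing the fewest unique sites. Glu-C is a good alternative for acidic regions.

After that, I'd work through whichever of these you aren't already doing:

- Sample both medium and lysate, since they give substantially different sites. Enrich conditioned medium on a short VVA column before digestion.
- Treat with neuraminidase before VVA if your line makes sialyl-Tn, which otherwise flows through.
- Trigger ETD or EThcD only when HCD shows m/z 204, so the slow scans go to glycopeptides. Use calibrated, charge-dependent reaction times.
- Re-search with O-Pair or MSFragger-Glyco, allowing five or more HexNAcs and semi-specific cleavage. This costs no instrument time, so do it while preparing the digests.
- Check what share of MS2 scans contain 204. If it's low, wash the column longer. If it's high but signals are weak, start with more material.

Judge the first trial by confidently localised sites at the same FDR. If six tryptic fractions retain most of your 450, nearly everything new from chymotrypsin is a net gain.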